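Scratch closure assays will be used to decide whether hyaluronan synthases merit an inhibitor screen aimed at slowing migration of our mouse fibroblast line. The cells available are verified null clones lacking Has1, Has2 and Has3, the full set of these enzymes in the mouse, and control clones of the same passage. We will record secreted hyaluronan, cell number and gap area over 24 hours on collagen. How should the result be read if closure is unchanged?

1. Read the genotype first, because it sets how far a negative result reaches. Trouble comes when a family is dismissed while a copy remains untested. Passaged Acinetobacter baumannii AB5075 illustrates this: its ppk1B mutant makes less polyphosphate under starvation and still moves normally, while its ppk1A mutant moves less. Reports from different labs disagree, so anyone relying on a single knockout should check the other copies in their own cells. Our clones already lack all three synthases, so the ordinary reading applies.
2. Plate null and control clones at equal density, since crowding affects closure.
3. Confirm that hyaluronan production is lost, using unused medium as the blank because serum can contribute hyaluronan.
4. Compare closure across independent clones, alongside cell counts, so that proliferation is not mistaken for migration. Check that the confidence interval excludes a slowdown large enough to be useful.
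5. If closure is preserved, reject the family as a target for migration of this line on collagen, and cancel the screen.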